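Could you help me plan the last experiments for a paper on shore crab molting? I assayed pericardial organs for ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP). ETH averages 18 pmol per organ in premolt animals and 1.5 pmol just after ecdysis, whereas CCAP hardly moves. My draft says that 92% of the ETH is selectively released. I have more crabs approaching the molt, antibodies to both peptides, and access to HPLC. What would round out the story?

Take the 92% out for now, because dissection alone could produce it. ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins and is nearly absent from the ventral trunks. Leaving those bars behind can look like roughly 95% depletion, and it is most likely around the molt, when the organs are almost transparent and very fragile. CCAP runs throughout the organ, so most of it survives the same damage. Its stability cannot vouch for your ETH recovery.

1. Map both peptides by whole-mount double immunolabeling and use the images as a dissection guide. Accept a recovery marker only if it occupies the same regions as ETH.

2. Inspect every new organ for intact anterior and posterior bars before extracting it. This matters most. Reject organs on anatomy alone, never for a low reading. Report rejections by stage and keep all amounts explicitly per organ.

3. At intermolt, compare complete organs with ones whose bars you have cut away. If the gap matches your stage difference, your original samples cannot establish depletion.

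4. Collect verified intact organs immediately before and after ecdysis, and calculate 1 − (after / before) from those. Stain a separate set to see whether the terminals are present but emptied.

5. Sample hemolymph at closely spaced stages. Expect ETH to rise during active ecdysis, peak near 2 nM just before emergence is complete, and reach baseline within two hours. Check that the immunoreactivity co-elutes with synthetic ETH on HPLC, since nonspecific material raises apparent titers.

6. Calculate circulating amount = concentration × hemolymph volume. For a crab with 10 ml, 2 nM means 20 pmol. This shows whether the stores could supply the peak, but it ignores clearance and gives no fraction released.

Whether these stores really fall at ecdysis is unresolved. If you cannot verify completeness, publish the recovered amounts, name stage-dependent tissue loss as a possible explanation, and give no percentage.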